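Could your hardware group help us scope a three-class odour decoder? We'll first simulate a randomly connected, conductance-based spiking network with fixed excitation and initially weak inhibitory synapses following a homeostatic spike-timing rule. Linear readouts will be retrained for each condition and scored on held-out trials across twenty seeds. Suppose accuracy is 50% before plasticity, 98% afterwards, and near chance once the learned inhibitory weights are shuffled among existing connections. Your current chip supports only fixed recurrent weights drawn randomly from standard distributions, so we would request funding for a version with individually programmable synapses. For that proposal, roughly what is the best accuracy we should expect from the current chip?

It is tempting to quote 50%, or chance, since both come from networks without tailored weights. But you are asking for the best random network, and neither condition searches for it.

The starting network has deliberately weak inhibition, so it probably fires too strongly and washes out odour differences. A homeostatic rule would fix that partly just by raising average inhibition. The jump to 98% could therefore occur without any need for individually specified synapses.

The shuffle looks like it excludes this, because it preserves the mean and distribution. Yet learned weights can be very uneven, with large ones restraining the most excited cells. Scattering them can silence some neurons and let others run away. That shows this particular distribution needs its placement, while leaving open whether a narrower one, or stronger inhibition overall, would work perfectly well. In a conductance-based network, strong inhibition also shunts excess drive, which helps tolerate imperfect matching.

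Could the failure simply be a stale decoder or bad luck? Retraining, held-out trials and twenty seeds make those unlikely. Could precise balance really be essential? It might be with extremely uneven excitation, but you describe random connectivity, and the rule receives no class labels. It mainly regulates firing. Three classes are usually an easy task for a linear readout from a random network in a sensible activity range, especially when 98% shows that the inputs carry ample information.

My expectation is that the current chip, properly tuned, could reach above 90%, plausibly matching the 98%. That is a moderately confident inference, and hardware noise could lower it. Before requesting funding, simulate the chip's permitted distributions, sweeping inhibitory mean and spread, including nearly uniform weights, and score the chosen setting on fresh trials. Use that as the proposal's baseline, and argue for programmable synapses only if a worthwhile gap remains.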